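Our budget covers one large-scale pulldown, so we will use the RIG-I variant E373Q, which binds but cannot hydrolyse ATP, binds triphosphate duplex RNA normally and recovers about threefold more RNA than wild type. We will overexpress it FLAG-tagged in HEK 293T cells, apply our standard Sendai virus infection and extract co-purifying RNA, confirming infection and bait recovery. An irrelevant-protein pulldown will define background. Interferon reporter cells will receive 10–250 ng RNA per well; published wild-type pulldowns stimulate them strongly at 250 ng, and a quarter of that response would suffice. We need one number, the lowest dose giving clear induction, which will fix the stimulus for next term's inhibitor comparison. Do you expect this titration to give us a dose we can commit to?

The titration is dosed by total RNA mass, so what matters is the stimulatory share of each nanogram. Confirming infection and bait recovery covers outright technical failure, and normal triphosphate duplex binding shows that E373Q can recognise the right ligand. Neither explains why it recovers three times as much RNA.

ATP hydrolysis helps RIG-I release unsuitable RNA. A variant that binds ATP without hydrolysing it should linger on host duplexes, including abundant ribosomal RNA, so the extra yield is probably mostly host material with little stimulatory activity. The irrelevant-protein pulldown would not account for this, because the binding belongs to the bait itself.

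If viral RNA recovery stayed unchanged, 250 ng would correspond to about 80 ng of wild-type material. With a proportional response, that gives a third of the published signal, just above the required quarter and only at the highest dose. Saturation of the published response would widen that margin, but a strong response at one dose does not establish saturation.

Unchanged viral recovery is also doubtful. A cell contains millions of ribosomes, plausibly enough to occupy much of even an overexpressed bait, and the variant meets them before Sendai RNA accumulates. Wild type can let go and sample again, whereas E373Q should remain tied up for longer. Its signalling on host RNA could also induce an antiviral state and reduce viral RNA production, even with infection confirmed. Merely halving viral RNA capture would cut the response to about a sixth. The larger yield would then fill more wells without making any of them strong enough.

I therefore would not expect this titration to deliver a dose you can commit to, since induction may well be weak or absent even at 250 ng. The series needs only a few micrograms with replicates, so potency matters more than yield. Spend the single pulldown on wild-type RIG-I, and freeze single-use aliquots so that next term's comparison uses the same preparation you titrated.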